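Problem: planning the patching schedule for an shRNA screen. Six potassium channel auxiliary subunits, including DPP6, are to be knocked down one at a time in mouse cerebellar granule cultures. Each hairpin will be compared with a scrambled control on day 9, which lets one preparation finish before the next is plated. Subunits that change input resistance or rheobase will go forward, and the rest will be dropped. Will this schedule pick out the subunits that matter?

It could discard a real hit. DPP6 knockdown changes resting conductance far less at 8–10 days in vitro than at two weeks, and a same-day scrambled control does not reveal the later size. Electrical immaturity is the leading suspect, though the extra time for protein loss could also contribute. Day 9 undersells DPP6 in either case, so you can fix the schedule without resolving that.

Action: record DPP6 at days 14–18. The other five hairpins may keep a different timetable, so test them before dropping any.

1. Split one preparation into sister cultures.
2. Measure input resistance and rheobase in about ten control cells and ten cells per hairpin at days 8–10.
3. Repeat at days 14–18.
4. Compare each hairpin's distance from control at the two ages, and compare the young controls with the older ones.

Keep day 9 only where both the gap and the controls hold steady. If a gap widens or the controls move, try days 14–18 first and make the cut from those recordings.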